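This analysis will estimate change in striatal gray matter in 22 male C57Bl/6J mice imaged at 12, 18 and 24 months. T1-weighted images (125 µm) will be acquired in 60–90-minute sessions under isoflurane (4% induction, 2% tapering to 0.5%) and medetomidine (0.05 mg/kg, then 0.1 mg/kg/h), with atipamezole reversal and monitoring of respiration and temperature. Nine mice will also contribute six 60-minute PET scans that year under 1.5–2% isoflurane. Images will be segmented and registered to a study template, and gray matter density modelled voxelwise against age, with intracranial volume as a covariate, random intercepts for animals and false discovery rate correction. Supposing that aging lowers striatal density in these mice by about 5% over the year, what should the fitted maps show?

I'll follow the change from tissue to map. Altered striatal tissue changes T1-weighted contrast or local volume, segmentation turns that into gray matter values, and registration lines these up for comparison within each mouse. At 125 µm the striatum spans many voxels, so its interior should be well sampled. Some volume loss could disappear into the registration warps unless the maps are modulated, and ventricular enlargement could exaggerate change along the medial edge. With the usual modulation and alignment checks, neither should erase or manufacture a broad decline. Intracranial volume changes little at these ages, so that covariate should absorb little of the effect.

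I also wonder about anaesthesia, because cumulative exposure rises with age. To change my reading, it would have to cause lasting striatal changes of a few percent. Most mice receive only three monitored sessions, six months apart and largely at low isoflurane doses, with only two preceding the final scan. Nine receive six more hours spread over the year. Lasting structural damage on that scale is unlikely from such exposure in adult mice, and acute effects on blood volume or hydration should be similar at each visit. Comparing the slopes of those nine with the other thirteen gives me a useful check.

I therefore expect negative age coefficients across both striata, corresponding to roughly 5% over the year, or 2.5% per six months if the decline is linear. Smoothing may soften the estimate, and the voxels surviving correction may cover only part of the affected region. I would read that decline as aging.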